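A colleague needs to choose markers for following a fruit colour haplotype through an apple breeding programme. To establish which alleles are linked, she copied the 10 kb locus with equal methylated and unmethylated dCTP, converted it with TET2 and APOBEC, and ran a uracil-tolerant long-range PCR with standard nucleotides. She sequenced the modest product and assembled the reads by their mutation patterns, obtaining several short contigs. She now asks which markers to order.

Marker selection should wait, because those contigs do not establish linkage across the locus. The likely weak point is the PCR, as ordinary nucleotides can yield almost no full-length DNA from such long converted templates. She should reamplify the original converted stock with 5-methyl-dCTP present, using 100 µM alongside 100 µM dCTP and 200 µM each of dATP, dGTP and dTTP. With a compatible polymerase, this can restore amplification without altering the patterns. Evidence is sparse, so she should run her old recipe beside it, confirm a 10 kb band, and rebuild the haplotypes before ordering.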